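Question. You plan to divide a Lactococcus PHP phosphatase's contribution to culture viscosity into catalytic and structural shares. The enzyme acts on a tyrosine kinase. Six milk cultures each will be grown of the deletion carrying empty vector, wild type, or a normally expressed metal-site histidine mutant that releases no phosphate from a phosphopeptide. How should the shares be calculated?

Model answer. Any such subtraction assumes that one small alteration removes a function entirely. If some persists, its effects get assigned elsewhere. Thus GDF15 with a mutated cleavage site still yields mature-sized protein in one cell line, possibly through a second site, and that product's effects can be credited to the precursor.

Here, mutant minus vector would include any surviving catalysis, inflating the structural share. This needs checking in Lactococcus, since a histidine mutant of another PHP enzyme fails on artificial substrates but dephosphorylates its kinase about as well as wild type at endpoint.

The calculation requires a mutant inactive on the native substrate. Test this one and a catalytic arginine-to-alanine mutant on phosphorylated kinase, using long incubations in which wild type works. Accept one only if phosphotyrosine per kinase matches a no-enzyme control, and confirm that the kinase stays hyperphosphorylated in cells. With that mutant, (mutant − vector)/(wild type − vector) estimates the share of rescue achievable without catalysis.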